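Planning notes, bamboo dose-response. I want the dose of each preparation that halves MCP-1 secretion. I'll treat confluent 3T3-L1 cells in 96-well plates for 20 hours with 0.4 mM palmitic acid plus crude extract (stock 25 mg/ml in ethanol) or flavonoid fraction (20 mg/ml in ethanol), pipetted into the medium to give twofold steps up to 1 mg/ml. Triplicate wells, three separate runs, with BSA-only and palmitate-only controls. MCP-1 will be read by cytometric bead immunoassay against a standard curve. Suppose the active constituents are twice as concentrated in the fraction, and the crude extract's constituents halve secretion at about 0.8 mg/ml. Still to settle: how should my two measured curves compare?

The measured curves will probably both fall too early and sit less than twofold apart, so I can't expect clean halving doses of 0.8 and 0.4 mg/ml.

The reason is ethanol. Those doses carry 3.2% for the crude extract and 2% for the fraction, and the top wells reach 4% and 5%. Twenty hours at several percent is likely to impair secretion and viability, especially alongside palmitate. That would mimic inhibition, flattering the crude extract most, and neither control would reveal it.

I'll make more concentrated stocks or dry down and redisperse them, check solubility, hold ethanol at 0.5% or less equally in every well, and add palmitate-plus-vehicle controls and a viability assay.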